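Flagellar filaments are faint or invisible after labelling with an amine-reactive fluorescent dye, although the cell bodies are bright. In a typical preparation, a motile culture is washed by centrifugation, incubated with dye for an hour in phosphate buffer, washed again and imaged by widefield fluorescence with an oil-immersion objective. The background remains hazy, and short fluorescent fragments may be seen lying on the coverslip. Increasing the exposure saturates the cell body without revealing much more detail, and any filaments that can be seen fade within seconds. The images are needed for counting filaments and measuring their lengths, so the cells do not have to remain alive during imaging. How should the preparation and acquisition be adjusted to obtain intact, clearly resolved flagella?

The fragments suggest that filaments are shearing off during washing, while leftover dye and bleaching hide the survivors. Handle the cells gently, wash more thoroughly and fix them.

1. Pellet motile, exponential cells at about 1,500 g for 10 minutes. Resuspend by rocking, use wide-bore tips and never vortex. Wash twice to remove amines from the medium.
2. Label concentrated cells for an hour in the dark with about 0.2 to 0.5 mg/mL of a photostable NHS ester, such as Alexa Fluor 488 or 568. Use fresh dye and raise the pH to about 8 with bicarbonate, since labelling is slow at neutrality.
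3. Wash three times in large volumes. Check motility after each step, because a sudden drop shows where breakage occurs.
4. Fix in 2% formaldehyde for 15 minutes, rinse gently and mount in antifade on a polylysine coverslip. A thin agarose pad is better if filaments project out of focus.
5. Focus in transmitted light, then take a short exposure for bodies and a longer one for filaments, letting the bodies saturate. Use TIRF, if available, to reduce haze.

Measure only filaments traceable to a cell, and correct for helical shape if you need contour length. If labelling stays weak, try Ryu stain, or negative-stain electron microscopy, which also separates bundled filaments better.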